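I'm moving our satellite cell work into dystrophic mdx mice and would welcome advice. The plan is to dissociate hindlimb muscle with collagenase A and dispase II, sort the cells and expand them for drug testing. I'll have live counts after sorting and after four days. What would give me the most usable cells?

Standard isolation may cost you cells. In healthy adults, dissociation activates p38 and JNK, and including SB202190 with SP600125 improves yield, survival and expansion. That benefit isn't established for dystrophic donors, so divide several mice's samples between the pair and matched DMSO, digesting and gating identically.

Use 10 µM SB202190 and 2.5 µM SP600125 for digestion, staining and sorting, diluted tenfold for harvest and washes. Stick to these compounds, as other targets may matter. Plate equal numbers without drugs, and switch to the pair if yield per gram and growth reliably improve.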